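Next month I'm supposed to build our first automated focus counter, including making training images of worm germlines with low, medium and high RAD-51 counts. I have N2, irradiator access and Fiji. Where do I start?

Start with a pilot dose series to make your three classes. Give young adult N2 0, 10, 30 and 60 Gy, dissect about an hour later, and stain for RAD-51 with DAPI. Untreated mid pachytene nuclei have a few foci, so pick two doses clearly above that but still countable. Up to 30 Gy, expect roughly 0.7 extra foci per nucleus per Gy, a third of what DNA break estimates predict. Yields vary between labs, so check against your pilot.

Image about ten gonads per dose at 0.2 micrometer steps, with fixed settings that don't saturate your brightest sample. Mark foci in roughly 100 nuclei per class with Cell Counter, blind to dose, and label by actual count.

In Fiji, try background subtraction and 3D Objects Counter within DAPI masks first. Use Labkit if background varies, or Cellpose if nuclei touch. Hold back whole gonads for testing, and have a colleague recount some, since your agreement sets a realistic accuracy target.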